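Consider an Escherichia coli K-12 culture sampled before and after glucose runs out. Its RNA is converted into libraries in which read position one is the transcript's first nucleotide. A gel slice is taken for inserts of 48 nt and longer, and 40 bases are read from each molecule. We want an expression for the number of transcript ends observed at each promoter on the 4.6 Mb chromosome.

An insert of length L < 40 leaves 40 − L bases running into adapter. Gels leak, so such inserts can make up half a library.

If a promoter yields N reads and fraction f carry more than a few adapter bases, untrimmed end-to-end alignment reports about N(1 − f). Because f varies between promoters, normalisation cannot cancel it.

The first L bases remain genomic, however. Therefore, find and trim the adapter, or shorten 5′ prefixes until they match exactly, stopping near 14–16 nt. Report each promoter's count by length, requiring adapter to call an insert short.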